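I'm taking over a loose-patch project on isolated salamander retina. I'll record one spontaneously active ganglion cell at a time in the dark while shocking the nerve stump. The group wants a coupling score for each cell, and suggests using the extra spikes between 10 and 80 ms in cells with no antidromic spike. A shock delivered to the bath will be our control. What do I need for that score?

The brief excitation in this preparation usually survives gap-junction blockade, although the later suppression mostly disappears. My score could therefore overstate coupling. The shock might alter intrinsic excitability, though that is unproven, and neither my cell selection nor the bath control demonstrates network input. I'll hold each cell through a control run and a run in 100 µM meclofenamic acid, scoring the two phases separately. Wherever only suppression goes, I'll keep the extra spikes out of the coupling score, then confirm uncoupling and try glutamate blockers before assigning them a cause.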